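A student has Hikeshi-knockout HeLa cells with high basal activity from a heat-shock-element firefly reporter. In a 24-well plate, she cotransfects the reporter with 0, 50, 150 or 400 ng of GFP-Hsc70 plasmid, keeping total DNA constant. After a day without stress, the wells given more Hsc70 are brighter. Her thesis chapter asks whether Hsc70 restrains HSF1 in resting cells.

**1. How does a well come to give this much light?**

HSF1 drives transcription in the nucleus, and the resulting luciferase resides in the cytoplasm until it loses activity. Roughly, light ∝ synthesis rate × lifetime of active enzyme. Without its import carrier Hikeshi, Hsc70 remains largely cytoplasmic even when overexpressed. It has little access to HSF1 but ready access to luciferase, an unstable client whose life it may extend. Her brighter wells therefore do not show that Hsc70 activates HSF1, or that it cannot repress it.

**2. What experiment would answer her question?**

Above all, she should repeat the titration with Hsc70 bearing a classical nuclear localization signal, which enters by importin-α/β. This version should lower the light as the dose increases. Matched untargeted and export-tagged versions serve as compartment controls, with all three locations confirmed by imaging. Re-expressing Hikeshi provides an independent rescue.

Next, she should express cytoplasmic or nuclear luciferase constitutively, with and without added chaperone, and treat half the wells with 25 μg/ml cycloheximide for two hours. Retention equals treated light divided by untreated light. She should also divide each reporter reading by that of the same luciferase variant, driven constitutively in parallel wells at the same dose. Renilla may depend differently on chaperones.

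Finally, she should measure well-expressed targets, such as HSPA1A, DNAJB1 and HSPH1, by qPCR, and verify their dependence on HSF1 by knockdown.

**3. What may she conclude?**

If light and transcripts both drop, she has repression. Extra light with higher retention and steady transcripts points to enzyme stabilization, whereas rising transcripts suggest real activation. She needs these checks because stabilization is a plausible but untested cause of the rise. Nor should she assume the same direction in other cell types, with normal import, under heat shock or with another enzyme.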